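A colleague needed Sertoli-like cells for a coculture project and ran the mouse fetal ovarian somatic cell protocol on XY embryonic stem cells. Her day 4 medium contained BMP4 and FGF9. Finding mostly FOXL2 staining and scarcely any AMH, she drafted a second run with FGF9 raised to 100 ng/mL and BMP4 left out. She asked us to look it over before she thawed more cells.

Neither of her day 4 media contains a WNT inhibitor, and that is the ingredient that redirects these cultures. More FGF9 will not stand in for it. Dropping BMP4 sounds sensible given its pro-ovarian role in embryos, but it is an untested change, and functional Sertoli-like cells develop with BMP4 present. She should add 20 μM IWR1 on day 4, retain BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, and preferably use 10% KnockOut Serum Replacement. Around day 8, she can compare AMH and FOXL2 against aggregates given no IWR1.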